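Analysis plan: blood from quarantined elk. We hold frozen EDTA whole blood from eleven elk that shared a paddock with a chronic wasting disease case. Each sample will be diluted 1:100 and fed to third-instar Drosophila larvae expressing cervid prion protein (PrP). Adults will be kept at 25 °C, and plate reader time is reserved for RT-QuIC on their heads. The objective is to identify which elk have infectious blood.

The primary endpoint will be PrP-dependent climbing decline. Head RT-QuIC will not determine any call, because infected blood can impair and kill these flies without generating the detectable seeding that infected brain does.

Every sample will also go to non-PrP larvae with the same driver. Both genotypes will receive buffer, uninfected blood and blood from a confirmed case, with anticoagulant and storage matched. Brain-spiked blood is not an acceptable positive control.

Three vials of 15 age-matched, mated females per condition will be scored repeatedly as (N + top − bottom)/(2N), using total flies and counts in fixed zones at a fixed time after tapping. Each vial contributes one slope against age.

An elk is presumptively positive if slopes are significantly steeper than with uninfected blood in PrP flies alone. Shorter survival by log-rank test is supportive. No effect means not detected. Failed controls, conflicting climbing and survival, or harm to both genotypes require repetition.

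As no validated cutoff exists, we will fix ours using known donors, check it on a separate blinded panel, and confirm positives in elk material.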